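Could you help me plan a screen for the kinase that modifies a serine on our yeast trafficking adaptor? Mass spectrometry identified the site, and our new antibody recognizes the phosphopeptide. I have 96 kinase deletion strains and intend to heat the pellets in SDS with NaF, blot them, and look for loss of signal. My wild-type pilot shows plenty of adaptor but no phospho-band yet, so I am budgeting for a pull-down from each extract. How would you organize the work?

Compare your extraction with unheated glass-bead lysis on a single wild-type culture before growing any deletion strains. The screen scores a disappearing band, and hot SDS can itself make a phospho-band disappear, even with NaF present and the adaptor intact. All 96 pull-downs could inherit that failure.

First, snap-freeze two equal pellets and treat one as in your pilot. Bead-beat the other in cold Triton buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors. Add loading buffer, then heat only half of that lysate. Blot 50 µg of each preparation for phosphorylated and total adaptor.

Next, choose the preparation with the best phospho-to-total ratio. This loss is thinly documented, so let your own blot decide. If all lanes are empty, check recovery by adding phosphorylated recombinant adaptor before lysis, and only afterward try pull-downs.

Once you have a band, confirm that it is absent from a serine-to-alanine mutant. Then screen with the chosen preparation, put wild type on every gel, and retest strains with reduced ratios by restoring the deleted kinase.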